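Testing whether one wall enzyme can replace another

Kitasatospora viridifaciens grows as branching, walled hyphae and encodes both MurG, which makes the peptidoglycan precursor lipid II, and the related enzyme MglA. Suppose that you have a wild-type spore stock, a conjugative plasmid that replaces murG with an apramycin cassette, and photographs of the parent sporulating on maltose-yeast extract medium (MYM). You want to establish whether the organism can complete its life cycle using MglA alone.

Choose the recovery medium separately from the comparison medium. Avoiding sucrose seems sensible, since it induces wall-deficient cells. However, selection on MYM can yield no murG deletions even though an established mutant grows normally there, making a dispensable gene look essential. Recover the mutant on high-sucrose L-phase medium (LPMA) first.

1. Prepare LPMA with 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. After autoclaving, add magnesium chloride to 25 mM and horse serum to 5%.
2. Conjugate on LPMA at 30°C. After about 20 hours, overlay with apramycin at 50 µg/mL, plus nalidixic acid against the donor. If mating is poor, mate on standard agar and transfer the cells to LPMA for selection.
3. Select on MYM in parallel, ideally including a dispensable gene deletion, to distinguish medium effects from failed delivery. Allow a week, and keep plates for two.
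4. Remain on LPMA while restreaking and screening for marker-resistant, backbone-sensitive colonies. This is crucial, because the gene is lost at the second crossover.
5. Confirm the absence of intact murG by sensitive PCR, since cells with multiple chromosomes can be resistant and still retain it.
6. Transfer confirmed mutants promptly to MYM, as prolonged osmotic stress can select variants that proliferate without walls. Check for hyphae, and compare independent mutants with the parent after about seven days.
7. Test low doses of penicillin and ampicillin, with tetracycline as a control. Expect greater sensitivity to the two wall-targeting drugs despite a normal appearance.

The evidence is qualitative and limited to one gene in one species, and the timings and mating details are starting points. Osmotic induction of mglA is an untested explanation, and osmotic protection, other ingredients and suppressors remain possible. Do not expect walled growth without a functional substitute enzyme.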